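Artificial saliva is meant to carry a product's extract to cultured mouth cells while doing nothing itself. But even a recipe containing only salts can make cell monolayers release much more of the inflammatory signal IL-8. Nobody knows why, and viability stays normal. Against that background, an irritating product can look harmless.

Notice what carries beyond cell culture. A control can pass the customary check and still produce the very response you are studying.

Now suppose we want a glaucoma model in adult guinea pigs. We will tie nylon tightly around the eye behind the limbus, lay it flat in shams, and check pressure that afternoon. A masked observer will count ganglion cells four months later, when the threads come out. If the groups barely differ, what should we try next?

Before you pull the treatment loop tighter, ask what the baseline animals have been wearing for four months. Whenever both groups receive something active, subtraction removes its effect. Our sham loop corresponds to the blank saliva, and the afternoon pressure to the reassuring viability test. Similar counts might mean that both groups lost cells, and we would be discarding a working model.

The match has a limit. You expose the saliva's activity by varying its dose, whereas here you must wait. In rats, a flat suture that admits forceps and initially leaves pressure normal can cause sustained hypertension within three to five weeks, even once eye growth has stopped.

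For guinea pigs that is a suspicion, so test it. Compare flat loops, unoperated animals and very loose loops with visible gaps above the conjunctiva. Measure pressure weekly, having decided that an acceptable sham keeps 80% of readings below a cutoff drawn from guinea pig baselines. Photograph the loops, follow them for at least five weeks, and copy the loose ones that pass.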